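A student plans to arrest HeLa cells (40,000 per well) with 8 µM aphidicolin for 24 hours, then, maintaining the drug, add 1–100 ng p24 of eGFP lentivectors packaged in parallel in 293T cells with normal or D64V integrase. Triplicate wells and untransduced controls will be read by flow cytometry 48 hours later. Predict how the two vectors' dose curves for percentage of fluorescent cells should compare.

Let's start with what D64V removes. The vector still enters, reverse transcribes and reaches the nucleus, but its DNA remains episomal. Episomes can express eGFP, and their main disadvantage is dilution through division. With aphidicolin maintained, we remove that disadvantage, and lentivectors do not need mitosis for nuclear entry.

Now suppose we obtained matching curves for the wrong reason, with perfectly clean untransduced wells. Those wells cannot reveal eGFP protein carried over from the producer cells, which both stocks would deliver equally. How much would that matter? At a rough 10,000 to 100,000 transducing units per ng p24, even 1 ng gives about 0.25 to 2.5 units per cell. HeLa cells are permissive, so after 48 hours new synthesis should dominate, and carry-over will be greatest where most cells are already truly transduced. A reverse transcriptase inhibitor well would check this, but we would not expect it to change the reading.

We could also mistake equal percentages for equal expression. Episomes often express less per copy, and saturation hides differences at high doses. For the percentages to diverge widely, though, many D64V cells would have to fall below the gate. With an ordinary strong promoter, a cell several times dimmer usually remains positive, so we would expect a modest effect, mostly at low doses.

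Finally, 72 hours of aphidicolin will stress the cells and kill some. Both arms share that exposure, so it should mainly cost us events, provided we gate on live cells against drug-treated controls.

We therefore predict broadly similar curves, both rising with dose and flattening at a high percentage towards the top of the range. D64V may be dimmer and sit somewhat lower before saturation, but it should transduce these arrested cells efficiently. The lower doses will give the most informative comparison.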